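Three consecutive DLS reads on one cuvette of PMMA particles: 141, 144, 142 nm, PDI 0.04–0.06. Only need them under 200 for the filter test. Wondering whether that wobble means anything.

No, that wobble is ordinary DLS repeatability. Your reads average 142 nm and vary by about 1%, and a PDI of 0.04–0.06 indicates a narrow distribution. You're comfortably under 200 nm, so go ahead with the filter test.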